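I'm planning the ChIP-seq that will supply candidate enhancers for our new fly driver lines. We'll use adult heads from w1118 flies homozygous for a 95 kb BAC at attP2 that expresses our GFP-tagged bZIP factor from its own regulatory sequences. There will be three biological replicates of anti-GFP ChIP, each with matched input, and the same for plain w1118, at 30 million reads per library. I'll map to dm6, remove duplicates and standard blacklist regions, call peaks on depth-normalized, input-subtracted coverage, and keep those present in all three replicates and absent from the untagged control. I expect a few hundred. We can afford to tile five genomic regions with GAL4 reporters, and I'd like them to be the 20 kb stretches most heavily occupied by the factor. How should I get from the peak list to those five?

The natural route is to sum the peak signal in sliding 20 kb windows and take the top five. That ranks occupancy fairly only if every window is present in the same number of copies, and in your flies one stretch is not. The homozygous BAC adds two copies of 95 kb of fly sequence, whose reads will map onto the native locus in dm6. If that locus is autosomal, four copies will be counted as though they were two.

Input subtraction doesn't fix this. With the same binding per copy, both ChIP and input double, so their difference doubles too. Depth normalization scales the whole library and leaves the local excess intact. Could that excess create peaks as well as enlarge them? ChIP background never follows input exactly, and doubling a small positive difference can push it over a threshold set for the whole genome. The entire 95 kb, including the neighboring genes, could therefore collect calls where the factor isn't bound. Every tagged replicate would share them, plain w1118 lacks the extra copies, and the blacklist knows nothing of your BAC. Halving their scores would still leave false peaks adding up, in an interval long enough to take most of your reporter budget.

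I would find the BAC's full source coordinates in dm6 and set aside every peak inside them, including those at the factor's own gene. Derive the binding motif from the remaining peaks. Since the factor may really bind its own enhancers, restore an individual peak if it has a distinct summit over a strong match that would be uncommon in that interval by chance. Then sum the retained peak signal in sliding 20 kb windows, average across replicates, and tile the five best that don't overlap.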